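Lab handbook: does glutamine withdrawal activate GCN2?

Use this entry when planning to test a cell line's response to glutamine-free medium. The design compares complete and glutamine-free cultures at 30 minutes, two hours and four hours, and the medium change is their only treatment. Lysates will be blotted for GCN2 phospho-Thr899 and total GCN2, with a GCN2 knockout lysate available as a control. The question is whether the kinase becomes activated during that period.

Thr899 is the appropriate readout for this design. It needs more care when it is used to choose an inhibitor dose: in UVC-treated U2OS cells, A-92 can block the rise in phospho-eIF2α while most of the Thr899 signal remains. Reports from different labs are mixed, so anyone titrating an inhibitor should compare both sites in their own cells. These cultures receive no inhibitor, and that mismatch cannot arise.

1. Seed the cultures at equal density and use them while they are still growing. Crowding and spent medium can raise the starting signal.

2. Rinse and refeed both groups at the same time, using dialyzed serum in both media. Ordinary serum supplies amino acids, and equal handling keeps the medium change from confounding the comparison.

3. Harvest a complete-medium control at every time point, so that drift during the incubation is not mistaken for a response.

4. Lyse on ice with protease and phosphatase inhibitors in the buffer, to preserve the phosphorylation present at harvest.

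5. Load equal protein on a gel suited to large proteins, and include the knockout lysate. GCN2 is large and can transfer poorly, and the knockout identifies the correct band.

6. Probe for phospho-Thr899 and total GCN2, keeping exposures within the linear range. Saturated bands conceal differences.

7. Divide the phosphorylated signal by the total signal in each lane, so that a change in GCN2 abundance is not read as activation. Then divide the glutamine-free ratio by its time-matched control ratio to obtain the fold change.

8. Repeat with independent cultures to distinguish a response from variation between blots.

If the normalized Thr899 signal rises reproducibly and the band is absent from the knockout, conclude that glutamine withdrawal activates GCN2 in that line.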